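A physiologist would naturally assume that glucose and amino acids are enough for an isolated muscle. Yet stretching mouse muscle in such a buffer triggers growth signals without measurably increasing protein synthesis. Complete medium permits both, though nobody knows which ingredient matters.

A worm biologist might equally expect half rations merely to slow development. With heat-killed bacteria as food, larvae can stop maturing altogether, probably because heating depletes essential nutrients. Both diets look sufficient, and both leave a process unfinished.

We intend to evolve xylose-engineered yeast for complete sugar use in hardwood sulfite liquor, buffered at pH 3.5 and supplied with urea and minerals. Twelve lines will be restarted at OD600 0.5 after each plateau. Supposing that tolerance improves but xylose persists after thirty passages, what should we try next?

Here too, an apparently adequate diet may support only the early steps, although nutrition is not the proven cause. Hexose use, like the muscle's signalling, proceeds, while xylose use, like the worm's maturation, is never reached. Further identical passages would probably keep rewarding survival alone, and we might wrongly blame the engineered pathway.

Move most lines, perhaps eight, into liquor with 10 g/L yeast extract. A single rich feed is unlikely to suffice, since the benefit here must accumulate through selection. Also lower the restart to OD600 0.1 or less, as crowded inocula resist inhibitors without adapting. Some lines evolved this way consume xylose even on urea and minerals, so identify them by screening isolates for residual xylose in concentrated production medium.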